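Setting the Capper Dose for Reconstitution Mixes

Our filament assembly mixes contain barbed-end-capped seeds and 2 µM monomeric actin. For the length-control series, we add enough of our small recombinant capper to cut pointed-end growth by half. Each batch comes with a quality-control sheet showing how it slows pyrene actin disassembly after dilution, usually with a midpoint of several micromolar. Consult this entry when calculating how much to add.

1. Set aside the sheet's midpoint. Some cappers block addition at roughly a hundredfold lower concentration than they slow loss, so that dose could saturate the ends.
2. Titrate the capper in pyrene-labeled assembly mix, starting at low nanomolar levels. Too few cappers have been characterized to predict the gap.
3. Express initial growth rates as fractions of the untreated rate and fit r = 1 − A·c/(K + c), where c is dose, to obtain plateau inhibition A and midpoint K.
4. Add c = 0.5·K/(A − 0.5), which halves growth. If A is 0.5 or less, no dose will suffice.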